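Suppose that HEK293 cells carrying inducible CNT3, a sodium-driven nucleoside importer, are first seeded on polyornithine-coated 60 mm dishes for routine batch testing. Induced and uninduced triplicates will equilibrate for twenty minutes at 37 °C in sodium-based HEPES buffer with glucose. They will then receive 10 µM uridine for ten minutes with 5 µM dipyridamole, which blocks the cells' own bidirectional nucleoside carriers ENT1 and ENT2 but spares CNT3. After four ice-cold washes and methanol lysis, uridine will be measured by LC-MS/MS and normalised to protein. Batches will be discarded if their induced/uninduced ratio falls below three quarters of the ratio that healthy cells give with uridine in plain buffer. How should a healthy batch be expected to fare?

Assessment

At first sight dipyridamole should widen the ratio, by cutting background entry in uninduced cells and stopping escape from induced ones. Slight inhibition of CNT3 would hardly change that, since losing a tenth of its activity would not by itself cost a quarter of the ratio. Losses during washing should also be modest on coated dishes in the cold, and protein normalisation covers detached cells.

The denominator needs more thought, because inducible promoters leak. Uninduced cells probably carry a little CNT3, which couples each uridine to two sodium ions and can concentrate it enormously. In plain buffer, ENT1 and ENT2 let that small surplus back out, holding free uridine near or below the external 10 µM. With dipyridamole, that exit largely closes and even a weak pump can accumulate uridine for ten minutes. Phosphorylation will remove some, but LC-MS/MS also counts any uridine released by RNA turnover and now trapped inside. The background could therefore rise severalfold.

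Would induced cells gain in proportion? If their uptake stayed linear they would, and the ratio would hold or improve. However, strong CNT3 expression can already outrun the saturable ENT carriers in plain buffer, so closing them adds less. Over ten minutes, heavy uptake also depletes the medium and loads the cells with sodium, slowing further gains. For illustration, internal concentrations of 500 and 10 µM give a ratio of fifty. If dipyridamole doubles the first but quadruples the second, we get twenty-five, well below the cutoff of about thirty-eight, even though the induced cells hold more uridine than before.

My forecast is that a healthy batch is more likely than not to fall below the cutoff and be wrongly discarded, mainly because its uninduced signal rises. The size of that risk depends on promoter leak, which we have not measured. Before rejecting anything, we should run known healthy cells with and without dipyridamole and set the threshold from the ratio obtained under the actual test conditions.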